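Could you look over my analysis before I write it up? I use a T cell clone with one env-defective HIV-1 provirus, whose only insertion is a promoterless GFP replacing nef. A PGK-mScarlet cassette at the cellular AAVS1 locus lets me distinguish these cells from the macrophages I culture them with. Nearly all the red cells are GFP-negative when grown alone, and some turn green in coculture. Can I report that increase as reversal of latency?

Red-only cells arise when the constitutive promoter runs while the LTR stays quiet. In some reporters that quiet is artificial, because a promoter cassette between the tat/rev coding exons depletes Tat and Rev. I would then advise moving it beyond the second exons, even if Nef had to go. Findings on this differ among labs, so anyone with that layout should check tat/rev RNA against the parent vector.

Your cassette, however, is at AAVS1, outside the provirus, and cannot interrupt that intron. Every well also contains the same single-provirus clone, so there are no differences in inoculum to shift the latent fraction.

Go ahead with the standard analysis. Gate on live, single, mScarlet-positive cells and divide the GFP-positive count by the total in that gate. Compare coculture with the clone grown alone at the same time point, across independent experiments. Include your usual positive control, such as PMA and ionomycin, to confirm that the cells respond. You can report a reproducible increase as latency reversal in this clone.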